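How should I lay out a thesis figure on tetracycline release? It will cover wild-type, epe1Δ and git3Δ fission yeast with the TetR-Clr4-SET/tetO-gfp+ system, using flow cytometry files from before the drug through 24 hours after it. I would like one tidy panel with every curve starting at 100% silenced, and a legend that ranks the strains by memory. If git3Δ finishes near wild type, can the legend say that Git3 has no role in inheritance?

Lead the figure with the GFP distributions from before tetracycline, drop the rescaling to 100%, and leave git3Δ out of the memory ranking.

Deleting git3 lowers Epe1 and increases silencing just outside the native mating-type boundary, but it weakens silencing of this reporter before release. Cells that start poorly silenced can finish GFP-positive even with inheritance intact. Setting every curve to 100% would hide that difference from your examiners without making the starting chromatin equivalent.

Build the figure in this order.

1. Find the untreated git3Δ samples and the wild-type samples, grown in normal glucose, that were run beside them. They need identical cytometer settings and the same size gate. If you lack such pairs, collect them.
2. Overlay their full distributions as panel A. Check across independent cultures that git3Δ is shifted toward higher GFP. A reproducible shift means that the starting states cannot be treated as equal.
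3. Make panel B the release curves for wild type and epe1Δ in normal medium. This is the panel that supports a statement about memory.
4. If you want to show the git3Δ time course, put it in panel C with its measured off fractions, including time zero.
5. Give the starting defect its own sentence in the results. Its cause is unknown, so don't attribute it to reduced Epe1.

If your data show the expected pattern, the legend could read: "Deletion of git3 weakens reporter silencing before release. (A) GFP distributions before tetracycline, acquired with identical settings and size gate. (B) Silencing persists after release in most epe1Δ cells. (C) Unscaled GFP-off fractions for git3Δ. Because its starting state differs from wild type, this assay leaves inheritance in git3Δ unresolved."

Wherever the git3Δ curve finishes, cut the claim that Git3 has no role, and let the starting defect be your finding for that strain.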